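Hours after bright light has dimmed, a leaf treated with streptomycin still holds extra zeaxanthin, a protective pigment. The antibiotic is applied to prevent photosystem repair, but pigment removal slows too, possibly because the enzyme responsible senses the lack of repair.

A binding assay can suffer a comparable spillover. Unlabelled antibody fragment is added to displace a labelled, peptide-bearing version from its receptor, but may also displace it from nonspecific sites, exaggerating receptor binding. In neither case does the treated sample differ from its control in just one process.

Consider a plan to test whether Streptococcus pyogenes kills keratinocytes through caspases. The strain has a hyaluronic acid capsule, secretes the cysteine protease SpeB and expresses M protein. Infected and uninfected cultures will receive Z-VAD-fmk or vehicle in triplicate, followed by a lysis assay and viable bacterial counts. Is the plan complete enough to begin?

This design also trusts a blocker to change one thing, and will misattribute whatever else it changes. Caspases stand where photosystem repair and the receptor stood, and SpeB is the candidate for spillover. If it promotes lysis and is inhibited, caspases will appear more important than they are.

The grounds for suspicion come from Staphylococcus aureus. Its protease staphopain A promotes apoptosis-like epithelial death and, when purified, is inhibited by Z-VAD-fmk. Protection may thus reflect a bacterial target that viable counts would miss. Whether SpeB behaves similarly must be tested.

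First titrate the drug against purified SpeB with a fluorogenic substrate, spanning the working concentration and including vehicle, no-enzyme and E-64 controls. If it inhibits, repeat the drug comparison with existing SpeB-deficient and complemented strains. Because caspases might act downstream of SpeB, lost protection would be ambiguous, so confirm their role by knockout.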